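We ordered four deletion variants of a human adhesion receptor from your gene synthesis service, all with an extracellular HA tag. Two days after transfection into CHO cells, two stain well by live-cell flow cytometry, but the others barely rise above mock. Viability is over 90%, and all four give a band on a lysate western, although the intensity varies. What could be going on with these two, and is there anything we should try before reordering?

Most likely, those two deletions disturb folding, so the proteins are made but retained in the ER. A lysate western cannot establish surface delivery, and I would do a little troubleshooting before reordering.

The main possibilities, in order, are these:

1. The protein is retained. This is especially likely if a deletion cuts into a domain, leaves an unpaired cysteine or removes a partner binding site or export signal. Try 30°C for the final 24 hours, which rescues some folding defects, and coexpress any required partner, as with integrins.
2. Expression is too low. If the poor stainers also give the weakest bands, repeat with fresh plasmid preps, include GFP plasmid as a tenth of the DNA and gate on GFP-positive cells.
3. The HA tag is hidden or lost. A nearby deletion can mask it or alter signal peptide cleavage. Stain with an antibody against a retained extracellular epitope, and harvest with EDTA in case the variants are trypsin sensitive.
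4. The protein does not stay at the surface. Deletions near the membrane or in the tail can increase shedding or endocytosis. Blot the medium, or look for anti-HA uptake after 30 minutes at 37°C.

First check that each design retains its signal peptide and transmembrane segment, along with the first lysines or arginines on the cytoplasmic side, which help seat the helix. Then compare HA staining in intact and permeabilized cells by microscopy, alongside a working variant. A strong reticular signal seen only after permeabilization suggests retention, while few or faint positive cells suggest poor expression.

Your existing lysates can help too. If the receptor is N-glycosylated, compare untreated, Endo H and PNGase F samples. Complete Endo H sensitivity supports ER retention, whereas a resistant population has reached the Golgi.

If retention persists, ordering the same sequences will not help. Move the endpoints into linkers between domains, guided by a structure or AlphaFold model. If a tail deletion removed those basic residues, try restoring them with and without any lost export signal, since ER exit may need both. For a masked tag, add a short flexible spacer.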